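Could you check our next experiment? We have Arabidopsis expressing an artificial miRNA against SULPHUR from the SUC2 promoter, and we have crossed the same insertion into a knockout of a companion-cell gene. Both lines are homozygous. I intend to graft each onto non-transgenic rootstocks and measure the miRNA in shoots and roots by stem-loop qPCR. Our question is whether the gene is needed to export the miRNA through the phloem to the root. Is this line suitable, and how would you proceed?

Yes, use the line you have. SUC2 becomes misleading when vein halos are taken as a measure of local spread through leaf tissue, because phloem delivery can maintain them despite defective secondary plasmodesmata. Your question is about phloem export itself, and SUC2 makes the RNA in companion cells, exactly where that journey begins.

1. Grow mutant and parental reporter seedlings together, and confirm that both make readily detectable miRNA.
2. Graft each as a scion onto wild-type, non-transgenic rootstocks of the same age. Include grafts with no transgene in either partner to establish assay background.
3. Let the unions heal. Exclude failed grafts and any with roots growing from the scion, since those roots carry the reporter and would imitate transport.
4. Harvest scions and rootstocks separately at a fixed time, avoiding the junction. Use several independent grafts or pools for each genotype.
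5. Quantify mature miRNA in both parts against a stable reference RNA. Check that the parental grafts give a root signal comfortably above background.
6. For each replicate, divide the rootstock level by the scion level. Compare these ratios between genotypes, and report their uncertainty alongside the separate shoot and root values.
7. If mutant scions contain less miRNA, add hemizygous reporter scions or a biogenesis mutant to see what reduced supply alone does to the ratio.

The ratio is your main result. Less miRNA in roots could simply mean that less was made in the shoot, whereas a lower rootstock/scion ratio supports impaired long-distance transport, provided the grafts are equally healthy. It will not by itself distinguish entry into the phloem from later steps. If the ratio matches the parent's, you have no evidence that the gene is required in the shoot for this export under your conditions. You can start sowing for the grafts now.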